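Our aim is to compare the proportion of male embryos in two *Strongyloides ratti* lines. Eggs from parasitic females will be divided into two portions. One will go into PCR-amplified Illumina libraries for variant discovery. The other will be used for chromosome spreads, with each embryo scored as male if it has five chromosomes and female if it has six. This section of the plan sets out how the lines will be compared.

Sexing by sequencing depth would require checking known females under our protocol, because XX larvae can look partly male in amplified libraries, though not consistently across laboratories. Our embryos, however, will be sexed by counting their chromosomes, and uneven read coverage cannot affect those counts.

No depth calibration is therefore needed. For each host rat, we will divide the number of five-chromosome embryos by the number scored. We will then compare the lines by ordinary binomial regression, allowing for variation between rats.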